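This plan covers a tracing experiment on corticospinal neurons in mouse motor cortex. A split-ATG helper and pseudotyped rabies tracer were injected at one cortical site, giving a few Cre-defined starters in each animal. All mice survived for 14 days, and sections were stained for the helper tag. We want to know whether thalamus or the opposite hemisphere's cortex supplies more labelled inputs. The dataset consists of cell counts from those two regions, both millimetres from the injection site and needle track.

Sparse tracing needs a background correction when the outcome includes cells near the injection. There, Cre-independent TVA expression can admit tracer directly and create tag-negative cells that pass for inputs. Local counts then have to be reduced by the amount seen in no-Cre animals with the same survival time.

Both of our regions lie far outside that zone. The leaky cells apparently make too little glycoprotein to pass tracer to distant sites, and no count from the injected cortex enters our numerator or denominator. We will therefore analyse the counts as recorded, with no subtraction.

For each mouse, we will calculate the thalamic share as T/(T + K), where T is the thalamic count and K is the contralateral cortical count, using equal section sampling. We will plot every animal, report the mean share, and bootstrap mice for a 95% interval. An interval wholly above one half will favour thalamus, and one wholly below will favour contralateral cortex. The conclusion will concern labelled neurons, since tracing recovers only a small and possibly biased portion of all inputs.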